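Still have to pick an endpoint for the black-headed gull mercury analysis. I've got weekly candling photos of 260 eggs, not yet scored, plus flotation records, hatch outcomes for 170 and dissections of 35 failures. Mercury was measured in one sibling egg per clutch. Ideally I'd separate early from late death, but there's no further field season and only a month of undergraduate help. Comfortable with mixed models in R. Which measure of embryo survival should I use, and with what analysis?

Use hatched versus failed to hatch among the 170 eggs with known outcomes, as it is your most reliable measure. Exclude eggs lost to predation, flooding or desertion, whose embryos' fate is unknown.

Fit a binomial mixed model, such as glmer(hatched ~ log2(Hg) + lay_date + (1 | clutch), family = binomial), with lay date scaled, and report the odds ratio and confidence interval per doubling of mercury. Keep covariates few, since power depends on the numbers of clutches and failures. If most clutches contribute only one or two eggs and the fit is unstable, use ordinary logistic regression with standard errors clustered by clutch. Mercury tends to fall with laying order, so account for which egg was sampled if you can.

Use the 35 dissections for a descriptive early versus late comparison, as they are too few to model separately. Rerun the main model without eggs showing no development, because infertility and very early death look alike.

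Have the student first check whether the 90 eggs without outcomes differ in mercury, then score photos and flotation records for those and the failures, blind to mercury. Spotted shells can hide vessels in live eggs, so score the air cell's border in blunt-end photos as sharp (likely alive), blurred (likely dead or infertile) or unreadable. This cue is unproven in gulls and unreliable early on, so use eggs that hatched to check whether and when it becomes dependable. A discrete-time survival model using all 260 is better only if a trial on about 30 eggs shows that two scorers can agree on the week of death, which dark gull shells make doubtful.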